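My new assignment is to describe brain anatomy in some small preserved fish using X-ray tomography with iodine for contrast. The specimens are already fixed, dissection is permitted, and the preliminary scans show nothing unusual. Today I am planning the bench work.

These images arise because iodine-rich tissue absorbs X-rays. Lenses collect so much iodine that they harden the beam, which can make neighbouring brain look falsely dark. Unstained scans give no warning. Before staining, then, I will free both lenses from their attachments through small cuts at the corneal edge and lift them out, leaving the eye cups behind to spare the optic nerves. I can leave the skull sealed, because regularly changed stain arrives within days. With the error's size unknown, I will still inspect my first scans for streaks.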